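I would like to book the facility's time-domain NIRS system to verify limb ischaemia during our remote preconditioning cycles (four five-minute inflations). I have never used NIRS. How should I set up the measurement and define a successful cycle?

Record from forearm muscle below the cuff throughout, and count a cycle as successful when tissue saturation (StO2) falls steadily, total haemoglobin stays roughly flat, and release produces a rapid rebound. Book a pilot session with facility staff first. Assuming an upper arm cuff, I would proceed as follows.

1. Allow the system to warm up, typically for 30 to 60 minutes, and have staff show you how to record the instrument response function, which the analysis needs.

2. Place the probe over the forearm flexor belly, using the same muscle each time and avoiding visible veins, with about 30 mm between source and detector. Measure the overlying fat, since more than about 10 mm substantially blunts the response.

3. Tape the probe without compressing the tissue, support the fibres and cover it with black cloth. Rest the arm at heart level for ten minutes.

4. Sample at about 1 Hz, check that photon counts are within the recommended range, and record three minutes of baseline.

5. Inflate within a few seconds to 200 mmHg, or 50 above systolic if that is higher. Mark every inflation and release, and record each five-minute reperfusion, including the last.

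Expect a baseline StO2 of around 70%, a fall of roughly 15 to 25 points over five minutes, and an overshoot within a minute of release. The fall varies with instrument, muscle and probe spacing. Some continuous-wave oximeters fall more than twice as fast, so a target borrowed from them, such as reaching 40%, could reject fully occluded cycles.

There is no agreed threshold for success. A reasonable working rule is a steady fall of at least 10 points, no sustained rise in total haemoglobin after the first 30 seconds, and recovery to baseline before the next cycle. Refine this on three or four volunteers with Doppler-confirmed occlusion, then fix it before the study.

Steadily climbing total haemoglobin usually means that arterial blood is passing the cuff while the veins are blocked, so check cuff size and raise the pressure within your approved limit. A shallow slope alone does not mean the cuff has failed. Bring a handheld Doppler, because an absent radial signal confirms occlusion when a small fall leaves you unsure.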